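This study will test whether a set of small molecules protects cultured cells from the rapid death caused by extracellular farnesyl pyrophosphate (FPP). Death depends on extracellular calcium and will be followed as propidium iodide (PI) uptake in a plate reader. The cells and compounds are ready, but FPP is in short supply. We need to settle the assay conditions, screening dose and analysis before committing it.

Cells will receive FPP in calcium-free saline for 10 minutes, and only then will we start the reaction with 2 mM CaCl₂. FPP can precipitate in a buffer that already contains calcium, probably leaving less for the cells, and a calcium-free stock does not prevent this in the well. For P815 cells, expect to need about 9–12 µg/mL with delayed calcium, against 30–60 µg/mL in Tyrode's buffer. Other cells require their own titration.

1. Wash cells twice in calcium-free PBS and resuspend them in 0.9% NaCl with 2.5 µg/mL PI. Keep potassium low, because high concentrations delay or block death.
2. Plate 100,000 cells in 80 µL per well and preincubate with compounds for 20–30 minutes.
3. Record baseline fluorescence near 531 nm excitation and 632 nm emission.
4. Mix in 20 µL of 5× FPP in saline. The pilot will use final doses of 6, 9, 12, 18 and 30 µg/mL, because the response is steep.
5. Wait 10 minutes in every well. Fluorescence should remain flat.
6. Mix in 2 µL of 100 mM CaCl₂. Read immediately and about every 30 seconds for 60 minutes.

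We will divide each trace by its baseline and screen at the lowest dose that reproducibly separates from controls. Neither FPP alone nor calcium alone should cause uptake. Triphenylphosphine oxide at 100 µM will be the protective control. We will inspect wells microscopically for precipitate and check hits for calcium chelation.

Addition order and precipitation are likely but unproven explanations for the saving, since saline and Tyrode's also differ in magnesium, potassium, glucose and pH buffering. The pilot will therefore compare both orders in saline. Any estimate of potency in tissue will require a separate assay with calcium present throughout.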